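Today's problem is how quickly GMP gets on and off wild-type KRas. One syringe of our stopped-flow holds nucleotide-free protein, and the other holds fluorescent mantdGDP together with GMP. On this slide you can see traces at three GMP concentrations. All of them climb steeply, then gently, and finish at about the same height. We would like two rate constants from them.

Most of you would write two binding reactions and read the gentle climb as GMP making way for probe. That assumes all the protein is ready to bind. Yet something like a quarter of empty KRas may have to convert slowly from a non-binding form, and your model would credit that delay to GMP.

So leave the GMP out. Mix 1 µM protein with 1 µM probe, and record for as long as your longest trace. Fit one-step binding by numerical integration. Equal concentrations give a hyperbolic tail anyway, so success with two exponentials tells you nothing. You are looking for a rise beyond that tail.

If you find one, add a reversible step between non-binding and competent protein, equilibrated before mixing. Then fit the control and the GMP traces with one set of constants. The control pins down conversion, and the concentration dependence pins down GMP. We know this form only through fitting, so test your own batch.

Finally, if GMP just slows binding and contributes no phase of its own, report only its Kd.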